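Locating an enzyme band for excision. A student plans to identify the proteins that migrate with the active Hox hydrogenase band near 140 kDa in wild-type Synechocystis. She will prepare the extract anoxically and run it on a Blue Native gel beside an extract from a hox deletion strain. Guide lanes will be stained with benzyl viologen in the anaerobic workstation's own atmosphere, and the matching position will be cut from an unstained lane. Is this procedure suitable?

The procedure is suitable. Workstation gas becomes a problem when an experiment must account for all the major forms of Hox, or when an empty position is taken as evidence. The prominent form near 210 kDa, for instance, is seen under 100% H2 but is missed by benzyl viologen under 3.6% H2.

Here the target is the 140 kDa band. In extracts protected from air, this band and its neighbor near 165 kDa both stain well with benzyl viologen in ordinary chamber gas. The student needs only its position, and nothing she concludes depends on a blank elsewhere in the lane.

She should run the gel anoxically with 1 mM DTT, cut off the guide lanes, and incubate them in 1 mM benzyl viologen until the two bands are distinct. Absence of the lower band from the deletion lane confirms that it is Hox activity. She should then align the guide with the unstained lane, excise the 140 kDa region with a clean blade, and send it for analysis.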